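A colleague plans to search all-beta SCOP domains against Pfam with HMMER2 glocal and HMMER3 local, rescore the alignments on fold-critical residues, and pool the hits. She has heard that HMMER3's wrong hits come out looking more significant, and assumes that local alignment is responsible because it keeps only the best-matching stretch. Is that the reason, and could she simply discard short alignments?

HMMER3's wrong hits do look more significant, but the reason is unsettled. Alignment mode and score statistics may contribute, or the programs may report different pools of hits, so a length filter is no assured fix. Whatever the cause, passing an equal fraction of reported wrong hits takes a cutoff roughly 100 to 1,000 times stricter for HMMER3. She should search and rescore a few hundred sequences of known superfamily with both programs, check the strongest wrong hits for true relatives, and give each program a cutoff meeting one error target before pooling.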